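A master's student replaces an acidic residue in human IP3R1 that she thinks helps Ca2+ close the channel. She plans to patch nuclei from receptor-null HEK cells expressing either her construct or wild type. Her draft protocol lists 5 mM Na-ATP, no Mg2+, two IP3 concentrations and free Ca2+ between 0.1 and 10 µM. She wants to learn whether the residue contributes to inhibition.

She should compare the constructs at 100 µM ATP, keeping 5 mM as a second condition.

Question 1: Why change the ATP?
Answer: Free ATP acts half-maximally near 150 µM. At a saturating 5 mM, a poorly inhibited mutant can appear entirely normal.

Question 2: Would her two IP3 concentrations protect against that mistake?
Answer: They would not, because the masking can persist at both.

Question 3: Which Ca2+ concentrations should she add?
Answer: She needs 30, 100 and 300 µM, because lowering ATP pushes inhibition beyond her planned range.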